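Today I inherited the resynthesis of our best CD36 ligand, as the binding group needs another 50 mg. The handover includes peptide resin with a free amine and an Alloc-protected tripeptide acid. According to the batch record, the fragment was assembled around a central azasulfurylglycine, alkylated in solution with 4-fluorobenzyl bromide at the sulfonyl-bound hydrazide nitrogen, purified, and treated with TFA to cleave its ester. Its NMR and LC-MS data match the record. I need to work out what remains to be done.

Seeing azasulfurylglycine in the record makes me think about the activation step. If the hydrazide nitrogen next to sulfur still bears hydrogen at that point, much of the resin can end up with only the first residue of the three. The remedy in that case is to cover the nitrogen with Fmoc, couple, and then uncover it for alkylation.

Here, though, the alkylation has already happened. The compound in my flask has fluorobenzyl at that very position, and the spectra support it. An Fmoc step would have no purpose. Installing the side chain in solution is also the sensible order for a larger batch of one target.

I will therefore go straight to an ordinary coupling, shaking the resin for 18 hours in DMF with 1.25 equivalents each of fragment, DIC and HOBt. After the routine test cleavage and mass check, I will cap with acetic anhydride. That leaves palladium-catalyzed Alloc removal, a wash with 0.5% sodium diethyldithiocarbamate, the remaining residues, and final cleavage and purification.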